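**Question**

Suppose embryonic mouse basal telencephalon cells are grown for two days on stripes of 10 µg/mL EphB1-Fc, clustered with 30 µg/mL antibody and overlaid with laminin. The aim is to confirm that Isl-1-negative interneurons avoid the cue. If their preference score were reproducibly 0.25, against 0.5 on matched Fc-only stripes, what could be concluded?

**Model answer**

A single customary strength is being applied to a mixture, which can hide any responder with a higher threshold. A spin that pellets clusters of one form of the enzyme CaMKII similarly misses most clusters of another, probably because they are smaller or looser. On these stripes, the overlooked cells would be striatal neurons, which look indifferent at 10 µg/mL but accumulate at 50.

That error requires a negative result from a response the dose was not chosen for. This experiment concerns only interneuron repulsion, for which 10 µg/mL suffices, and its result is positive.

The interneurons therefore avoid EphB1-Fc. Their density on the stripes is one third of that between them, and the even Fc control excludes the tag and antibody as explanations. Report repulsion at the standard coating, with no further dose.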